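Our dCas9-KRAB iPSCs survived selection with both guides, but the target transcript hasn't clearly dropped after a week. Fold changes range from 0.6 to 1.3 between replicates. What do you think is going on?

My best bet is little or no knockdown, with qPCR noise on top. A week is normally enough, and surviving selection only proves that the resistance marker is expressed. I'd consider these causes in order.

1. The dCas9-KRAB may be silenced, which is common in iPSCs, especially after lentiviral delivery. Check its reporter by flow or stain for Cas9. Sort positive cells, or move to a CAG-driven CLYBL or AAVS1 knock-in. If it's inducible, confirm induction with fresh doxycycline.

2. The guides may miss the active start site. Check iPSC CAGE data, then try three to five new guides within about 50 bp upstream to 300 bp downstream, ideally in the first 100 bp downstream.

3. The target may be barely expressed, or the assay may be hiding a modest drop. Check your raw control Cts now, since fold changes hide a faint baseline. If they're above 30, look at untreated iPSCs in several public RNA-seq datasets. Consistently below roughly 1 TPM suggests little to repress, so test the guides in a cell type that expresses it. Use DNase-treated RNA, exon-spanning primers and two reference genes, and harvest undifferentiated cultures at matched density.

4. If the gene is essential, cells with good knockdown may have been lost. Sample at days three to four.

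The quickest bench test is a validated guide, such as one against B2M, alongside a non-targeting control. Knockdown of 80% or more points to your guides, target or its primers, while failure points to the effector or guide delivery. If new guides also fail, try ZIM3 KRAB, or siRNA for a short experiment.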